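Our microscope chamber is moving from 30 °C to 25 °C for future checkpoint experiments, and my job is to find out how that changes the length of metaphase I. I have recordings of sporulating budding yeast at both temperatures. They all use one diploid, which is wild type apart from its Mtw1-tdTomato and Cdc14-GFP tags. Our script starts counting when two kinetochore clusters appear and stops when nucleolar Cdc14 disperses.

I would distrust that stopping point in mad1Δ or mad2Δ cells, where Cdc14 is often out before there are two kinetochore clusters. For those, I would time anaphase I from the drop in bulk Rec8. This diploid has both genes intact, however, and in wild type release reliably follows splitting. Nothing here calls for another reporter.

I can run the script as written, taking dispersal time minus splitting time for every cell. Then I will report the median at each temperature, along with the difference and its confidence interval.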